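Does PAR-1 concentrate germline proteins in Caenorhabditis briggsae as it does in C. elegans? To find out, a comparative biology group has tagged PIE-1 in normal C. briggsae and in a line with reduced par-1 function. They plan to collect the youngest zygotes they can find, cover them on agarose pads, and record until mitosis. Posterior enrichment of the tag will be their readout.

Write the measured enrichment as R = G + C + e. Here G is the genotype's undisturbed value, C is any effect of coverslip compression, and e is noise. Subtracting controls from mutants isolates the genetic difference only if C is equal in both. Yet a robust embryo may shrug off compression during polarity establishment while a weakened one responds erratically. Collecting the youngest zygotes maximizes that exposure.

To shrink C, let polarization happen inside the mother. Have the pad ready, dissect, cover immediately, and stage at once in transmitted light. In both lines, keep zygotes only if maternal pronuclear migration had begun by coverslip contact and the measurement stage has not passed. Merely seeing both pronuclei does not qualify an embryo. Replace young or doubtful ones by dissecting again.

At nuclear envelope breakdown, calculate R = (P − B)/(A − B) from fixed posterior and anterior midplane windows, with B from untagged embryos.

This precaution rests on one C. elegans allele. Test it in C. briggsae by comparing the mean and spread of R after early and late mounting.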